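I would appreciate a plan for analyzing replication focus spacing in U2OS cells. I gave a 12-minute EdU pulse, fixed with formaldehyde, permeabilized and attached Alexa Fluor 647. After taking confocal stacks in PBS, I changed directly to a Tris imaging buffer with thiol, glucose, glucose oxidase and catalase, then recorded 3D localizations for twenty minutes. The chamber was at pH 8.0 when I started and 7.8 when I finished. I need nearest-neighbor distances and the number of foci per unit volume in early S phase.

Most people would cluster the localizations and measure distances directly from the coordinates, and that is the right approach here. Fixed nuclei can contract substantially when plunged to around pH 3.6, as may happen when people prepare DNA dyes for blinking. Glucose oxidase does produce acid, but your chamber only went from pH 8.0 to 7.8. The cause of that contraction is absent, so you can proceed as usual.

1. Fit the individual flashes using your axial calibration, and discard poor fits with the same thresholds for every nucleus.
2. Correct stage drift using fiducial markers or image cross-correlation. Merge detections of the same molecule in consecutive frames so that a long flash counts once.
3. Select early S phase nuclei by their pattern of many small foci spread through the interior.
4. Group the localizations into foci with one consistent set of clustering parameters. Overlay the clusters on the images to see whether neighbors have been fused or single foci split.
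5. Calculate each centroid and its 3D distance to the closest other centroid. Exclude starting points that lie closer to the edge of the recorded region than to their nearest detected neighbor, and note this edge rule in your methods.
6. Segment the nucleus in the confocal stack. Divide the focus count by the nuclear volume that your localization recording actually covered, which may be only a slab.
7. Summarize each nucleus separately, then compare across independent cultures. Report focus counts alongside distances, because missed foci make spacing look larger.

Use the coordinates and volumes at their measured scale. A correction for acid shrinkage would introduce an error, and hours of gradual acidification would serve no purpose with this dye. State the buffer composition and both pH readings when you write up the work.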